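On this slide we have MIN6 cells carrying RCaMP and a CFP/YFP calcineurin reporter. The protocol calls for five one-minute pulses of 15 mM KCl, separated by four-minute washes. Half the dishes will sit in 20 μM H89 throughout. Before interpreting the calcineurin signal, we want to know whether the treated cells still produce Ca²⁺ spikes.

Plate extra dishes in which YC-Nano50 replaces the calcineurin reporter, since those two use the same colors, and keep RCaMP in them. Under H89, RCaMP can look flat although spikes continue, probably because its affinity is roughly twentyfold lower than YC-Nano50's. Run your five pulses with and without drug, checking that both indicators follow the untreated pulses. Then let YC-Nano50 decide. When its yellow/cyan ratio rises with each pulse, exceeds buffer-only changes and recovers, report that spikes persist in parallel cells, even if the red channel shows nothing.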